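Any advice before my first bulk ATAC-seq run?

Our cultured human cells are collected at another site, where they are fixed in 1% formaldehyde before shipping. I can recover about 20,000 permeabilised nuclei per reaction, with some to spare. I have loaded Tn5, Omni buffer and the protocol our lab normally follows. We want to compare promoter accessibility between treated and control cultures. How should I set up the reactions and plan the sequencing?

Tagment at 55 °C. Your protocol probably says 37 °C, which suits native nuclei, where extra heat lowers transcription start site (TSS) enrichment. Fixation reverses that response, so expect roughly 1.5-fold higher enrichment at 55 °C.

Suspend the nuclei in 6.6 µL PBS with 0.04% BSA. Add 10 µL 2× Omni buffer, 0.2 µL 1% digitonin, 0.2 µL 10% Tween-20, 2 µL water and 1 µL Tn5. Incubate for 30 minutes without shaking. Add 60 µL of 10 mM Tris, pH 8.5, containing 0.067% SDS and 1.33 mg/mL proteinase K. Reverse crosslinks for 15 hours at 65 °C and 1,000 rpm, then purify.

The price is slightly less enhancer coverage and more mitochondrial reads. Minimum depth equals the nuclear reads needed divided by one minus the mitochondrial fraction, so plan on about double.

The evidence is narrow, so try both temperatures on your spare nuclei. Compare TSS enrichment, mitochondrial fraction and the fraction of nuclear reads in pooled peaks, since the last alone hides the gain. Then keep one temperature throughout.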